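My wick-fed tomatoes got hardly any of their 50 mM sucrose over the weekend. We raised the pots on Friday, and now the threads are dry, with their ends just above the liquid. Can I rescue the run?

Yes, very probably. Raising the pots seems to have lifted the threads out of the solution, so the plants have simply missed two or three days of feeding.

Raise the reservoirs by the same amount and refill them with fresh 50 mM sucrose, since the old solution may have grown microbes. Rinse the threads with water to dissolve dried sugar, wet them right up to the stem, and weight the ends so they stay on the bottom. Don't increase the concentration to catch up, as that changes the treatment.

Mark or weigh each reservoir and check it after several hours and again next morning, against a spare with no plant attached. If a plant still isn't drinking, replace its thread with a prewetted one. If that fails, the wound has probably sealed, so rethread slightly higher up and treat the controls alike.

Record the gap and extend feeding by the days lost. If only some plants dried out, note which, so you can check their results separately. I would restart only if the weekend covered a critical window, such as the first days after decapitation.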